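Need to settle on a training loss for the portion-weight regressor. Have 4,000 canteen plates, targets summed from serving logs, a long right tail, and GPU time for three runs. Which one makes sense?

I'd use Huber loss on weight in grams. It behaves like squared error on small misses but limits the pull of very heavy plates and logging mistakes. Set delta near the error you'd expect on an ordinary plate, perhaps 30 to 50 g, and rescale it if you standardise the targets.

I'd spend the three runs this way, keeping the split, seed and schedule fixed:

1. Train with Huber as your default.
2. Try L1 on log weight, which is better if errors grow with portion size or percentage error matters most. It estimates the median, so summed predictions can run low.
3. Try MSE if you need unbiased totals and the tail is real. Otherwise, repeat the winner with a new seed to see whether its lead exceeds the noise.

Before training, check the 30 or so heaviest plates, and any with an item far above its usual portion, against their photos and logs. Summed records can contain duplicate servings or unit errors, which inflate held-out error whatever loss you use. Fixing those costs no GPU time, but keep genuine large portions.

Hold out about 20% by serving day, so near-identical plates don't leak across the split. Compare the runs on MAE in grams, and check mean signed error on the heaviest tenth. If they're close, keep Huber. If you corrected any held-out labels, report scores against both versions.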